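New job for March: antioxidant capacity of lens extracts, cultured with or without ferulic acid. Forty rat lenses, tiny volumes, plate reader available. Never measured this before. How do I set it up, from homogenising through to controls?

I'd use a microplate CUPRAC assay, which is cheap, needs little extract and counts thiols and phenolics additively. Lenses are rich in glutathione, which barely registers alone in FRAP but can inflate a phenol's signal, potentially exaggerating your treatment effect. Practise on spare lenses to find the right dilution.

1. Rinse each lens three times in cold PBS, blot, weigh and freeze at −80 °C.
2. Homogenise individually on ice in 9 µL PBS per mg, without EDTA or reducing agents. Spin at 12,000 g for 15 minutes at 4 °C, saving some supernatant for protein measurement.
3. Freshly mix 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and pH 7 buffer containing 8 M urea at 1:1:2. Urea keeps protein dissolved.
4. Add 180 µL to 20 µL supernatant or Trolox standard (0 to 400 µM), in triplicate. Read at 450 nm after exactly 30 minutes at room temperature.
5. Include reagent blanks, sample blanks without neocuproine and a pooled extract on every plate, and spread treatments across plates.
6. Report Trolox equivalents per mg protein, ideally comparing treated and untreated lenses from the same rat as pairs.

Ferulic acid itself reacts in CUPRAC, so check carryover using the final rinse and a lens dipped briefly in treated medium, then washed. Additivity is less certain in tissue, so check that extract spiked with ferulic acid matches their separate readings summed.

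To measure glutathione separately, immediately acidify some fresh homogenate with sulfosalicylic acid (5% final) for a DTNB assay. ABTS is an alternative that also includes thiols, though less additively, and protein will contribute heavily.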